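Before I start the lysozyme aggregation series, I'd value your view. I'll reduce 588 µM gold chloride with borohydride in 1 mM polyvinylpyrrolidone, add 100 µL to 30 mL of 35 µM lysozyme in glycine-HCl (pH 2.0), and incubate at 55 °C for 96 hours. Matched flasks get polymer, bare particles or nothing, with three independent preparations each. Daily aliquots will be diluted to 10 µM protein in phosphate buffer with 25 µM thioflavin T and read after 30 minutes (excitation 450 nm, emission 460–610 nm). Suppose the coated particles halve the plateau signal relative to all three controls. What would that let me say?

Picture a lysozyme molecule in your flask. For four days in hot acid it repeatedly unfolds, may be cleaved, and can join a growing fibril. It shares the solution with only about 2 µM gold atoms and 3 µM polymer. Assuming 5 nm particles, there are roughly 70,000 proteins per particle, so adsorption cannot simply remove half the protein, although particles could affect scarce nuclei or fibril ends.

On transfer to phosphate, a fibril cools and loses some charge. It may clump, but mature lysozyme fibrils should survive the 30-minute wait, while little new amyloid forms. Mix before sampling and reading so that settled material is counted.

Could gold then quench the dye that binds it? The cuvette contains about 0.56 µM gold atoms, giving a rough absorbance of 0.002 per centimetre, whereas halving the signal by absorption needs around 0.3. Contact quenching reaches only nanometres to tens of nanometres, and roughly 0.15 nM particles cannot lie that close to half the bound dye or deplete 25 µM thioflavin T. Your bare-particle control points the same way.

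You could say that the coated particles reduce formation of thioflavin-positive lysozyme amyloid under these conditions, halving the plateau signal in a way neither component does alone. Fluorescence per fibril can vary with structure, so claiming exactly half the fibril mass would need pelleting and a soluble protein measurement, with electron microscopy to compare morphology. The plateau alone would not identify which assembly step is affected.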